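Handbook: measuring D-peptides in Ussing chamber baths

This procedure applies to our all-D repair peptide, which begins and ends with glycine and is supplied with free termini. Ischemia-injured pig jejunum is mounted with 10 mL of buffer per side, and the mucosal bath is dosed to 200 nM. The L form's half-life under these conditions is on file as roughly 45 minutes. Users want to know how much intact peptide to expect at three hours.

Answering "nearly 200 nM" could overstate the concentration about fourfold. The terminal glycines are achiral, so they are unchanged in the D analog and remain open to mucosal peptidases.

1. Start from double the L half-life, here 90 minutes, because adjacent D-residues may only slow trimming.
2. Multiply the dose by 2^(−t/half-life), timing from addition. This predicts 50 nM at three hours.
3. Repeat with 45 and 180 minutes, because tissue condition and area per bath volume affect the rate. The range is about 12 to 100 nM.
4. Calibrate from 2 to 250 nM and allow for quench dilution, so that late samples stay measurable.
5. Track losses from the N-terminus, the C-terminus and both together. D-substitution can change which product dominates.
6. Collect five or six pilot samples across three hours. Plot ln(concentration) against time and, if the plot is straight, take −0.693/slope as the half-life. This check matters because the twofold factor is thinly supported and other labs' results are mixed.
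7. Confirm that products rise, since uptake and adsorption also remove parent.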